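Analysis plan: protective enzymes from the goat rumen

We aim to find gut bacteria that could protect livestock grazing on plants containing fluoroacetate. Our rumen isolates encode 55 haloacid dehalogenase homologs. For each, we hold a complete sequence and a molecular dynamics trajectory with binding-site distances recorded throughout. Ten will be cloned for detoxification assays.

The conventional choice would be the ten tightest halide pockets, or else the clade around a known defluorinator. Neither criterion separates defluorinators from other family members, and residues outside the active site, especially the C-terminal tail, help determine specificity.

We will therefore fit a random forest to aligned, untrimmed sequences of homologs with measured activity, including confirmed negatives. Eight slots will go to diverse high scorers and two to lower scorers, since prospective support remains thin. If neither the forest nor a nearest-homolog baseline predicts held-out clusters well, we will select for diversity.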